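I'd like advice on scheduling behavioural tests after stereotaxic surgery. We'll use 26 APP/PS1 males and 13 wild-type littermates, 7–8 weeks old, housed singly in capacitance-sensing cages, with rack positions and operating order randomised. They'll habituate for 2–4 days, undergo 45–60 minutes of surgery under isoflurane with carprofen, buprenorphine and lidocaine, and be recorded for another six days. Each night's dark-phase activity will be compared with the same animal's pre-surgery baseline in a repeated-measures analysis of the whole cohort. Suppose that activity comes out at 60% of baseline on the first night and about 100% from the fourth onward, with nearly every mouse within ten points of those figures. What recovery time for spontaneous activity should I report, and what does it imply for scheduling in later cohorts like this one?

My first question is what separates the baseline nights from the later ones, apart from surgery. Baseline falls soon after a move to single housing and an unfamiliar cage, so novelty could inflate it, and that error wouldn't cancel by comparing each mouse with itself. However, an inflated baseline would tend to leave recovered mice below 100%. To produce a flat return to 100% over nights four to six, baseline error and lingering impairment would have to offset each other closely in nearly every animal. That seems unlikely, especially as cage novelty mostly fades within the first day or so.

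The drugs also differ between the two periods. Buprenorphine can increase locomotion in mice, so could it imitate recovery? It may well affect the first night, which makes 60% the net effect of surgery, anaesthesia and analgesia. But ordinary perioperative doses wear off within hours, and only continued dosing or a sustained-release formulation would plausibly reach the plateau. Nothing you describe suggests either.

I also wonder whether pooling hides a slower genotype, since two thirds of the mice are APP/PS1. With nearly every animal within ten points of the same figures, neither group can be lagging much, and substantial amyloid pathology isn't expected at this age.

I would therefore report that dark-phase spontaneous activity fell by about 40% on the first night and was back at baseline by the fourth postoperative night, giving a recovery time of about four days under this regimen. For similar cohorts, allow four full nights and begin behavioural testing the following day, around day four or five depending on how you count the day of surgery. That interval covers spontaneous activity, so tasks involving swimming or handling of the head should also wait for the wound to close.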